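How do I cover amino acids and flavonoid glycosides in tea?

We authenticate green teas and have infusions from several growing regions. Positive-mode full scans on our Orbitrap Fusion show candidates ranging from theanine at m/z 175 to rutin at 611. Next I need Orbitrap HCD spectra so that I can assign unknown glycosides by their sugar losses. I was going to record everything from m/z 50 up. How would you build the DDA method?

Best answer: A sugar loss appears when a glycoside sheds a neutral sugar and the heavy, charged remainder reaches the analyzer. Rutin, for example, gives ions at 465 and 303. On a Fusion, ions above approximately five times the scan's first mass register weakly, probably because they are transmitted inefficiently. Beginning at 50 works on a Q Exactive, but here it puts that soft boundary near 250, beneath both ions. The textbook fifteenfold span would give you no warning.

I would build the method in this order.

1. Give the general method a fixed first mass of 85. Multiplying by five gives a useful reach near 425, which includes the common flavonol aglycones.

2. Divide the heaviest fragment you need by five. Rutin's 465 gives 93, so try 100 for the larger glycosides, or about 120 if you also need the intact 611. They may deserve their own scan.

3. Add a run from 50 for precursors under about 250. Otherwise you will lose theanine's fragment at 84 and other small amino acid ions.

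4. Validate these choices with theanine, catechin and rutin standards at starts of 50, 70, 85, 100 and 120. Leave collision energy and ion filling untouched, and track absolute signals for heavy fragments and precursors. Ions that return at higher starts were lost to the range, even if the spectrum looked overfragmented. Select the lowest start that keeps your required ions. This check matters because the ratio comes from sparse observations, and experience elsewhere is mixed.

5. Now tune the energy, beginning with normalized steps of 10, 30 and 50%. Spectra are usually informative when the precursor stands at 15–45% of the base peak.

6. Plot the results head-to-tail against references, using only the overlapping mass range. Review the glycosides as their own group, because a convincing theanine match cannot show that sugar losses are being captured.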